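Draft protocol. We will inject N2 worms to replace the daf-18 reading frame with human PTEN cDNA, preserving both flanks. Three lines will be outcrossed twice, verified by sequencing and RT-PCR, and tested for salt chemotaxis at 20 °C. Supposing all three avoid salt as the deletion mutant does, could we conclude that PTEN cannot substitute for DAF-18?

Comments. The inference assumes that a transplanted coding sequence is expressed as well as the one it displaces. Intact DNA and RNA don't guarantee enough protein, and a capable protein in short supply can look useless. Between the daf-18 promoter and 3′ UTR, PTEN is transcribed yet behaves like a null, possibly for that reason. You would be rejecting a protein that can substitute, at least partly, at single copy. Which element of the working design matters is unknown, so adopt it whole:

1. After the native promoter, place GFP::T2A, in-frame PTEN with its stop codon, and the unc-54 3′ UTR.
2. Follow with a loxP-flanked neomycin resistance and pharyngeal GFP cassette, and leave it in.
3. Make a matched null by omitting PTEN.
4. Assay both beside wild type on the same day before judging conservation.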